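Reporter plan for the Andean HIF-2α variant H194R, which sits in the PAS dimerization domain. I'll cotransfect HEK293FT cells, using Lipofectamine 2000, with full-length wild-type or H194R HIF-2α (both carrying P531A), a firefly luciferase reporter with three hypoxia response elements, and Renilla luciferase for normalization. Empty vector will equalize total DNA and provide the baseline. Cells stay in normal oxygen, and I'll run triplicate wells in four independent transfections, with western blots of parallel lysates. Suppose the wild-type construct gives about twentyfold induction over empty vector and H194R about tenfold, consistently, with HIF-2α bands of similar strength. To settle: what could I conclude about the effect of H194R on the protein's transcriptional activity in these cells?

The firefly signal reflects how much HIF-2α reaches the nucleus, pairs with ARNT, binds the response elements and recruits coactivators. Renilla corrects for delivery, and the empty vector captures endogenous HIF activity, which is low in normal oxygen. If H194R had no effect, similar amounts of the two proteins should give similar induction. An inactive variant would sit near baseline.

One possible complication is that P531A creates or distorts the difference. It removes a major prolyl hydroxylation site in the oxygen-dependent degradation region, more than 300 residues from the PAS substitution, and both constructs carry it. To produce a false twofold difference, it would have to make H194R harmful through a specific interaction between functionally separate regions, which is unlikely. The remaining regulation at P405 and N847 is also shared. Stabilization could mask an effect on normal turnover, but that is a separate question from the activity of the protein present.

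Lower abundance of the variant could give the same signal. It would take roughly half as much protein to explain the result, or a larger shortfall if the reporter is nearing saturation. Similar bands on unsaturated blots across four transfections argue against this. Saturation of ARNT or the reporter would tend to compress a real difference, so it limits the precision of the effect size without explaining it away.

The supported conclusion is that H194R reduces HIF-2α transcriptional activity to about half that of wild type on this reporter, in the stabilized background in HEK293FT cells, without an evident loss of protein. It behaves as a partial loss-of-function variant. Weaker ARNT binding is a plausible explanation given its position, but establishing that would require a binding assay such as co-immunoprecipitation.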